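Can a protein be in the right place and still escape your probe? Bacteriologists meet this when one amino acid change abolishes antibody staining of a surface protein. Export seems to have failed, but the protein is outside and working, and the antibody still detects it once unfolded. Its new fold probably hides the binding sites.

Our purification colleagues see something comparable when histidine-tagged proteins carrying positively charged peptides slip past the nickel resin meant to catch them. An inaccessible tag is one possible reason, and a night in the gentle detergent sarkosyl improves recovery. In both settings, failure to bind is easily mistaken for absence.

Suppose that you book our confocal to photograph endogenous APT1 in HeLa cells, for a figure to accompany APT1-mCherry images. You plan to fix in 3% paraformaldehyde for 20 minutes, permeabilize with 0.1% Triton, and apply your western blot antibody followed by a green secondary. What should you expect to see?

Your image will depend on a recognition site staying open after fixation. When neighbours or folding close off such a site, signal falls however much protein remains. APT1's epitope is probably in the position of the bacterial sites, with your antibody passing it by much as the resin misses its tag. You may get blank cells, and conclude that only the fusion can show where APT1 lives.

That would mislead you, since the fusion's Golgi and plasma membrane distribution appears to depend on the fluorescent protein. Denaturing retrieval can instead show endogenous APT1 mainly in mitochondria. Unlike a purifier, you needn't preserve activity, and gentler detergents are unlikely to help.

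After fixing and quenching, omit Triton. Incubate for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, then heat the submerged coverslips at 95°C for 5 minutes. Cool, wash at least three times and block overnight. Because outcomes elsewhere are mixed, bring both Triton and retrieval coverslips to your first session, each with a knockdown control.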